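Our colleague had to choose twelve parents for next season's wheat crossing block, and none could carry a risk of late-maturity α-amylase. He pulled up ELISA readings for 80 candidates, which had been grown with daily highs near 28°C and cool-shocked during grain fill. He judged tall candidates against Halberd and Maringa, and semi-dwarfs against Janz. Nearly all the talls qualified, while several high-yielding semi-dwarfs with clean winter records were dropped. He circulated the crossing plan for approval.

Hold the crosses until all candidates have been judged against negatives shown to stay low after the shock. Halberd and Maringa owe their resistance to LMA-1 alleles on 7B and can express the enzyme when shocked in summer. That would raise the bar for failure in precisely the group that did so well, and any susceptible tall admitted as a parent could pass the defect to its progeny. Rescoring the talls against Janz is a useful first look, but one unverified negative is too little for choosing parents. Rescreen the shortlist as follows.

1. Use at least two negatives with good records after shock, such as Hartog and Janz. Choose on phenotype, because markers and transcript levels cannot identify them.
2. Include the tall standards and susceptible lines of both heights. Replicate every control with and without the shock, handling shocked pots exactly like the candidates. Begin about 28 days after anthesis in summer, or 30 in winter, and log the temperature drop.
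3. Confirm that Hartog and Janz remain close to their unshocked values and that shocked susceptibles are plainly higher. Repeat any run that fails this check.
4. Pool the log optical densities of the verified, shocked negatives and add three standard deviations to their mean. Apply this cutoff to both heights, treating it as a convention to validate locally.
5. Read Halberd and Maringa only for assay baseline when unshocked and induction severity when shocked. Experience elsewhere is mixed, and this comparison will show whether they break down in our glasshouse.
6. Retest talls that just miss, since semi-dwarf negatives may be a strict benchmark for them.
7. Regrow the dropped semi-dwarfs without a shock at 22–23°C by day and 15°C by night, a regime that appears to reflect field behavior better. Although warmth alone suppresses the enzyme in semi-dwarfs, warmth followed by a shock can amplify it and reorder lines, so these may still be good parents.

The twelve can then be chosen from the lines that pass.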